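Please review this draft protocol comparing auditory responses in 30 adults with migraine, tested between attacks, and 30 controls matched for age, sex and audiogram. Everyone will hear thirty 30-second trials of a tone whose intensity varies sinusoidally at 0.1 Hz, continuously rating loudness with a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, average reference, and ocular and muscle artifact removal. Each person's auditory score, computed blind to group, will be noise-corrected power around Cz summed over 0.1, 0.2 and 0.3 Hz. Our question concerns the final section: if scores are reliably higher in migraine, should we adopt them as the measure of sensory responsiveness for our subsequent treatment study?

Let's start with what could raise the score in one group. Matching takes care of age, sex and hearing threshold, and blind scoring limits analyst bias. The 0.01 Hz high-pass preserves our frequencies. Sweat and electrode drift are large in this band, but unless they lock to the stimulus, noise correction should largely remove them.

Now let's draw one ten-second cycle. The sound rises and falls, and the participant's hand follows it. Slider position therefore repeats at 0.1 Hz, movement speed peaks twice per cycle, giving 0.2 Hz, and uneven tracking adds further harmonics. Preparing and making those movements produces slow cortical potentials that are prominent around Cz, close to the supplementary motor and sensorimotor areas. We have a motor signal at the same frequencies and electrodes as our auditory one.

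Can our processing separate them? Muscle artifact removal leaves genuine motor cortical activity intact, average referencing does not isolate a source, and noise correction retains anything locked to the cycle. Nor can we assume that the motor contribution cancels between groups. People with migraine may find the peaks more unpleasant and move the slider farther or more sharply, raising their scores even with identical auditory cortical responses. Adjusting for slider excursion would be ambiguous, since it could also remove a real difference in perceived loudness.

This matters even more in the treatment study. A drug that causes drowsiness or psychomotor slowing could lower the score by changing tracking alone, and we would read that as normalised sensory responsiveness.

So we should not adopt the score on a group difference alone, however reliable, because the risk that it reflects movement is substantial. We should add counterbalanced listening blocks without the slider, collecting ratings after each trial, and carry forward the score from those blocks only if the migraine difference persists there.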